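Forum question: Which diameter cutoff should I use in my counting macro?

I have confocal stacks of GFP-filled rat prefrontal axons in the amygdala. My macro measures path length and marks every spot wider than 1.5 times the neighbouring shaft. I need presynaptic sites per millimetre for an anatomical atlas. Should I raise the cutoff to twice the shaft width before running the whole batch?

**Best answer:** Neither cutoff will give you a synapse count. GFP shows volume, and a bulge may contain just a mitochondrion or be a hollow thickening. Bigger bulges may be synaptic more often, but size is no guarantee. Synapses also occur on smooth shaft, and raising your cutoff would lose small boutons as well.

Fix your criterion, then find a subset of the imaged axons in volume electron microscopy, using blood vessels for alignment. Inspect every marked bulge to get p, the share that are synaptic. Search the shafts too, to get s, the share of all presynaptic sites your macro caught. For N marks over length L, use p × N / (s × L), carrying the uncertainty in both shares and resampling rats.

I wouldn't take a factor from the literature. Anything from about two thirds to nearly all swellings may be synaptic, and it is unsettled whether pathway or technique drives the disagreement. Check in your own tissue. If you can't, label the atlas entry "varicosities per millimetre" and add a sensitivity range with your assumed p and s spelled out.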